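An RNA biologist would naturally assume that a hairpin still stops transcription if all its bases still pair. But flipping a few pairs, meant only to prevent a rival fold, can spoil the stop signal as well. Why this happens is unknown.

A pharmacologist might equally trust a BRAF mutation that targets dimer formation and leaves the drug pocket's residues alone. Some inhibitors nevertheless bind more weakly, probably through linked changes in shape, inflating the apparent role of dimers. These cases share a pattern: a function preserved on paper fails in practice.

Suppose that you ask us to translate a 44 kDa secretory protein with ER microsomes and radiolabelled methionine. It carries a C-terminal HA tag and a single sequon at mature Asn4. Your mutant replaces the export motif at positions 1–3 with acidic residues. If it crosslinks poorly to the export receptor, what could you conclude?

Your comparison relies on an unedited site working normally beside an edited one. Sites depend on their surroundings, so one change can disable both. The sequon, like the hairpin or pocket, only looks safe, and your result could combine the effects of a missing motif and a missing glycan.

Acidic residues just ahead of such a sequon can prevent glycosylation despite normal signal cleavage. Other labs' results vary, so check before crediting the motif. Send us N4Q versions of both constructs. We will compare proteinase K-protected bands, running the 26 kDa marker off the gel. A mutant that matches both standards below wild type, and is unmoved by Endo H, is cleaved but unglycosylated. In that event, confirm that N4Q alone still binds and is secreted, and compare motifs in that background, since removing the site can itself strengthen crosslinking.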